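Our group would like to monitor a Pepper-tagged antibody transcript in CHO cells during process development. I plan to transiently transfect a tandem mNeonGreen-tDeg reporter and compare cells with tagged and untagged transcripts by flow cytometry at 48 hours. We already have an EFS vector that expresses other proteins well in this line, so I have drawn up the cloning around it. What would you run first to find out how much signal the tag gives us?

A tDeg reporter stays dark only while degradation keeps up with production. In transiently transfected HEK293T cells, even EFS can overshoot, giving roughly twofold activation where UbC gives roughly tenfold. That ranking may not hold in CHO cells, so compare UbC, miniCMV and EFS before committing. Test each at 48 hours with tagged and untagged transcripts, keeping transcript expression comparable. Divide mean fluorescence with Pepper by the mean without it, stating any autofluorescence subtraction. Choose the highest ratio with a nearly dark control and usable signal, since too little expression also costs contrast.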